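Dear student,

Someone measuring teeth would naturally assume that a molar consistently larger than a developmental model predicts is simply too large. Yet the same teeth can exceed the prediction by length and fall short by area, which includes width. Measuring more lengths never reveals this.

Geneticists using the clustering program BAPS can be similarly reassured when runs agree. But the maximum number of clusters allowed also sets how finely the search begins, so every run may miss the same small populations. In both cases, repetition leaves the influential choice untouched.

That brings me to your plan.

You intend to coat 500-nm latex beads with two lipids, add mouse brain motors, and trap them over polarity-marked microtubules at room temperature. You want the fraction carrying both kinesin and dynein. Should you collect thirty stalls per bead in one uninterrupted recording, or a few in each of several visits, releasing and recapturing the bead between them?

Thirty uninterrupted stalls share an orientation, as the teeth share a measure and the searches share a ceiling. Only about 8% of the surface can reach the microtubule, and attached motors and nearby glass probably restrict turning. Membrane diffusion doesn't make up the difference, so you would badly undercount mixed beads.

Take the second way, because a string of one-way stalls identifies only the motors engaged on that visit. After several stalls, lift the bead clear, let it tumble briefly with the trap off, and bring it back to the same microtubule. Unlike rival clusterings, opposite answers needn't compete: together they establish "both". Count each placement as one trial. Assuming independence, keeping misses below 5% takes six active placements if mixed beads go either way equally, and fourteen if they favour one direction four to one.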